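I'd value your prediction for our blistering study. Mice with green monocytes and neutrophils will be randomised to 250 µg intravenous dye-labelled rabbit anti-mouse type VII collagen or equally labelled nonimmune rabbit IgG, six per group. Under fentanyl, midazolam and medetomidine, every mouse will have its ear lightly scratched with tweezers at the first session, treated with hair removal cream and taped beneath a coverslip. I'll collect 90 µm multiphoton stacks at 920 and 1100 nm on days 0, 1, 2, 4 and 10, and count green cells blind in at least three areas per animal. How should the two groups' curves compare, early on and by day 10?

Scratching, depilatory cream and taping all irritate ear skin, so neutrophils should enter within hours, followed by monocytes, whichever IgG is given. This response could be large enough to obscure an antibody effect during the first day or two. To account for a ten-day pattern, however, handling would have to sustain inflammation comparable to that caused by immune complexes. A light scratch normally settles over several days, and gentle remounting should add much less. Both groups also receive the same handling and labelled rabbit IgG, so the control curve measures this background.

Only the specific antibody accumulates at the dermal–epidermal junction, where it persists, activates complement and engages Fc receptors on arriving cells. Scratching probably helps by increasing local antibody leakage and supplying the first leukocytes. The difference between groups therefore represents the antibody's effect in mildly irritated skin.

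A second concern is that a single 250 µg dose may produce limited, patchy disease, depending on its specific antibody content and the mouse strain. Cell recruitment requires less than visible blistering, so this is more likely to affect the size of the difference than its direction. Fields should be matched for distance from the scratch, with stacks spanning the junction even if the ear swells.

Both curves should start low and rise over days 1 to 2, with considerable overlap and perhaps an early lead for the anti-collagen group. Separation should become clearer from about days 2 to 4 as the injury response subsides. By day 10, controls should be returning towards baseline, while anti-collagen mice should retain clearly higher counts, even if past their peak, with green cells clustered near antibody deposits and possibly small areas of subepidermal separation.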